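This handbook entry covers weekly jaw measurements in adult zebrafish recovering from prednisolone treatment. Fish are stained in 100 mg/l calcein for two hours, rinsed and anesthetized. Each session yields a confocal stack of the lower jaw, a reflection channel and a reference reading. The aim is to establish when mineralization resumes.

1. Locate breeding tubercles at every session, because their dead caps also take up calcein. Shedding erases this signal within a day, and its return after 7–14 days can imitate bone recovery despite baseline subtraction.
2. Find these hollow surface cones in orthogonal views and mask the epidermis before projecting, because projection merges skin with bone.
3. Report (mean bone − mean background) / mean reference, measured away from cones, which may block light.
4. Confirm recovery by histology, since this correction is inferred from anatomy.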